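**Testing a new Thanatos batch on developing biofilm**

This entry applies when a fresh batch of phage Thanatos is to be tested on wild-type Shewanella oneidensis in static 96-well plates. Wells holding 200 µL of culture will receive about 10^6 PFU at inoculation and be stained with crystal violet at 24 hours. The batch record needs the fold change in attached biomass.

1. Give separate wells 10 µL of live stock (P), identically diluted, plaque-free heated stock (H), or plain medium (U), so that volumes match.
2. Record blank-corrected P/U and H/U. Heated stock may itself raise biofilm, so dividing by it could conceal stimulation and inflate reductions.
3. Run three independent experiments, because findings vary between labs and your batch needs checking.
4. If H/U is consistently near one, accept either baseline. Otherwise, record P/H too, and enter P/U as the batch's result.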